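Reading hastily, I'd call a rat's chin numb if it ignored every filament in a paw-testing set. But that set ends at 15 g, and a rat busy eating often needs more before it pulls its chin away. The general point is that a range fixed by one response can stop short of another's threshold.

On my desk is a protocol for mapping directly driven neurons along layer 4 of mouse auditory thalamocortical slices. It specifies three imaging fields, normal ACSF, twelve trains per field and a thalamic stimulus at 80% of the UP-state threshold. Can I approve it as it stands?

That 80% is another ceiling borrowed from a different response, so capable cells above it would read as silent. The network burst is my paw and direct spiking my chin, and I could mistake gaps in the map for gaps in thalamic drive. I wouldn't have guessed the order, and it rests on few slices, but auditory UP states often need less current than short-latency spikes. Avoiding one sacrifices the other.

Stronger filaments fix the rat's range, whereas more current alone would flood my images with burst-driven cells. I'll amend the protocol to use a current that evokes UP states on consecutive trials in normal ACSF, followed by high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, omitting phosphate and sulfate). We'll map in that solution at the same current, provided that a layer 5 electrode shows no bursts and the early field potential hasn't changed.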